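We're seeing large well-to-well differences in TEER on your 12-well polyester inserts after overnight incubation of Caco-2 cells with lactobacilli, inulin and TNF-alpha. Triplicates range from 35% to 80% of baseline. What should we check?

The likeliest cause is uneven bacterial growth and acidification overnight, especially if your strain ferments inulin. Small differences in inoculum can leave some wells overgrown enough to damage the monolayer. The quickest check is to measure apical pH in the best and worst wells immediately after reading TEER, then work through the following.

1. Bacterial load. If low TEER tracks with yellow, cloudy medium, reduce the inoculum or limit live exposure to 4 to 6 hours. Try tenfold steps around 10⁵ CFU/mL, since 10⁷ or more can be too much overnight. The best dose for your strain may differ, so choose it by TEER with TNF-alpha present. Acidity alone doesn't rule out a dose, as protective cultures can reach about pH 5. Dose washed bacteria from one master mix and resuspend between wells. If you add 25 mM HEPES, compare wells without it, since buffering might weaken protection. Plate counts at the end will show whether growth was uneven.

2. Starting monolayers. If the low wells also began low, tighten your entry criteria. Use cultures about 21 days old with stable TEER, within roughly 15% of the plate mean, and distribute them evenly across treatments. Inspect for pipette scratches and edge gaps.

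3. Measurement. If rereading one well changes the result by more than 5 to 10%, standardize electrode position and depth. Let plates equilibrate for the same time, since cooling raises resistance, and subtract a cell-free blank. Use consistent volumes, typically 0.5 mL apical and 1.5 mL basolateral. Disinfect and rinse the electrode between groups to prevent bacterial carryover.

4. TNF-alpha response. If wells given only TNF-alpha also scatter, add it basolaterally from a single mix made from a fresh aliquot. Priming overnight with about 10 ng/mL interferon-gamma usually makes the response more dependable.

5. Plate position. If outer wells are consistently different, check for evaporation and incubator humidity, and randomize the layout.

For the next run, compare untreated, TNF-alpha alone, bacteria plus inulin, and the full combination in triplicate, reading at 0, 4 and 8 hours and the next morning. The first group to scatter points to the source, though excess bacteria may only show in the full combination. If live cultures remain erratic, try filtered conditioned medium, both neutralized and as collected.

An insert fault is less likely, but if blanks or untreated wells also vary, send technical support the lot number and raw readings, and compare a second lot.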